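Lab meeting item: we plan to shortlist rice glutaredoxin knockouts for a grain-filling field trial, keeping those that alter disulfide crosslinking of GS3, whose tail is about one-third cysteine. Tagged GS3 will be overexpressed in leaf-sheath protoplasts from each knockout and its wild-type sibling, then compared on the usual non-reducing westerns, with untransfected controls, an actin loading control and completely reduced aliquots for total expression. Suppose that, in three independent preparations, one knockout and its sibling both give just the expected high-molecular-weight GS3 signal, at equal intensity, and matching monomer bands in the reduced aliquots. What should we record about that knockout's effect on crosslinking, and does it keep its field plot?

The untransfected controls establish that the signal is GS3, while actin and the reduced aliquots exclude unequal loading or expression. Three preparations make the match reproducible. What remains is whether a real change in crosslinking could have made the lanes differ.

A non-reducing western reports crosslinking well when a protein with a few cysteines shifts between resolvable reduced and linked forms. Glutaredoxins generally reduce disulfides, so a knockout would be expected to move GS3 from monomer into larger species. Here, however, the wild type already shows only high-molecular-weight material. There is no monomer left to shift, and additional bonds within an already linked complex need not change its mobility or intensity. The reduced aliquots cannot help, because reduction erases the property being compared.

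That ceiling may also be artificial. A tail that is one-third cysteine can crosslink readily during extraction unless free thiols are blocked, and overexpression in stressed protoplasts may overwhelm the reducing capacity of either genotype. Thus an irrelevant glutaredoxin and one that strongly controls GS3 in developing panicles could both produce these blots. Further identical replicates would not separate them.

An informative comparison needs thiols trapped at harvest, by acid quenching followed by N-ethylmaleimide, and expression low enough that the wild type shows a measurable monomer fraction alongside the oligomers.

The record should read, "Effect on crosslinking undetermined; GS3 entirely high molecular weight in both genotypes." Dropping the line on this evidence risks discarding exactly the kind of knockout being sought, so it keeps its plot provisionally, pending that comparison.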